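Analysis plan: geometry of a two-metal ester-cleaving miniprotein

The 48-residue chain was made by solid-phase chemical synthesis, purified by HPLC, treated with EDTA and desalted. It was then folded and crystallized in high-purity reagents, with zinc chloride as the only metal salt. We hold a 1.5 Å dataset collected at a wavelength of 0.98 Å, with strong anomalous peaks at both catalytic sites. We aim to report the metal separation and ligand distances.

Both sites will be modeled as zinc using the existing data. An enzyme made in cells can keep host manganese through EDTA treatment, and that manganese also gives anomalous peaks near 1 Å. Such a sample would need fluorescence and data on both sides of the zinc edge. Our chain was chemically synthesized and first folded with zinc, so it had no host metal to retain. We will refine as usual, check metal B-factors against those of the ligands, inspect residual density, and report the distances with their uncertainties.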